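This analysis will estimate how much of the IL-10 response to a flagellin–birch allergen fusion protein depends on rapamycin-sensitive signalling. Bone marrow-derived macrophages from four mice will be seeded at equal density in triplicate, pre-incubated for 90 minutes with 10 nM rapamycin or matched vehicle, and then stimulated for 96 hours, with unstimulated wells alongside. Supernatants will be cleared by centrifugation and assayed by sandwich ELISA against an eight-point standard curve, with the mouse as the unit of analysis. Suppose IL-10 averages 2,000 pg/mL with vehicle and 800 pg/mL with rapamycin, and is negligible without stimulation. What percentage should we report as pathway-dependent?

With negligible unstimulated secretion, the reduction is (2,000 − 800)/2,000, or 60%. If that figure proved misleading despite good standards and vehicle controls, the likeliest unseen cause would be a difference in living cell numbers, since equal seeding does not guarantee equal numbers after 96 hours.

For death to explain the whole effect, rapamycin would have to remove about 60% of the producing cells over the period when IL-10 is secreted. That is unlikely at 10 nM, a dose that inhibits mTORC1 and is generally well tolerated by differentiated macrophages.

Slower proliferation is more plausible, especially if M-CSF remains in the medium. However, vehicle wells would need to average 2.5 times as many cells to account for the result. Innate activation tends to restrain macrophage division, and much of the IL-10 is likely to be made in the first day or two, before numbers could diverge greatly. A 10% to 20% deficit in cells would still leave roughly 50% to 56% inhibition per cell. A viable cell count would be needed to state a precise per-cell figure.

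The result should be reported as about 60% of the 96-hour IL-10 accumulation being rapamycin-sensitive at 10 nM. The percentage should be calculated within each mouse and summarised across the four. The remaining 40% is resistant to this treatment, which does not necessarily make it mTOR-independent, because rapamycin does not block every mTOR output.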